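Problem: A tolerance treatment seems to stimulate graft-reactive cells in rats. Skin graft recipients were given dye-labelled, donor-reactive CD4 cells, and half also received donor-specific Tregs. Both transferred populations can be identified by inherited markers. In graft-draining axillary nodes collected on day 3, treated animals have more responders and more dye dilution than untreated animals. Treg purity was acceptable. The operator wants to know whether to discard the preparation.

Likely cause: The Tregs may be working. Responders normally leave the node after dividing, and antigen-specific Tregs appear to detain them as well as slow their division. Untreated nodes therefore lose their most divided cells and can look less active. Keep the preparation until you have done the following.

1. Follow responders alone in a few grafted rats. Find when division starts, when progeny reach the spleen and when node counts decline.
2. Sample treated and untreated rats on consecutive days across that period. Days 3, 4 and 5 are a starting point, although grafts may need a later window. Allow at least three to five rats per group per day.
3. Recover the draining nodes, spleen, a remote node and, if practical, the graft. Determine total responders per organ, leaving transferred Tregs out of the gate.
4. Compare dye histograms for every site and day. If generation i contains Nᵢ cells, expansion is ΣNᵢ/Σ(Nᵢ/2ⁱ). Skip the fit when undivided or divided cells are scarce. Applying it to the existing node files will not help, because it also misses departed cells. Beyond roughly nine divisions, dye can no longer reveal differences.
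5. Check Annexin V and viability for cell loss. In Th1 responses, check CXCR3, because impaired homing can also reduce graft counts.

Interpretation: A surplus of divided cells in the node with a shortage in spleen and graft points to retention. Node counts that climb with treatment while falling in controls point to late exit. Reduced dilution and lower numbers across organs, with no rise in apoptosis, support suppressed proliferation.

If doubt remains: This explanation rests on indirect evidence from mouse infection and may not carry over to rat grafts. Block egress in additional treated and untreated groups with daily FTY720, beginning just before grafting. Verify that the spleen contains almost no divided responders. Any remaining division deficit is then hard to attribute to exit.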